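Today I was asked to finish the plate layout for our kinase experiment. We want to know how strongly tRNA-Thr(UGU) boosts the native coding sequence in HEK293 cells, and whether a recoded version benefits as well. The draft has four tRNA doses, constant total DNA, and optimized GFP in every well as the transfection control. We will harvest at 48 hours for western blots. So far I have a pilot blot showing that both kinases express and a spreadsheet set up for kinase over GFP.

That spreadsheet needs changing. With this tRNA in these cells, I should expect GFP to go up, although nearly all its threonine codons end in C. Optimization does not guarantee enough tRNA. The ratio would shrink the native kinase's response by whatever factor GFP gains, and a recoded kinase that rose in step with GFP would look indifferent.

I will stain each membrane for total protein, L, and calculate [K(d)/L(d)] / [K(0)/L(0)] for kinase signal K at dose d. Substituting GFP for K gives me a third response curve to put beside the two kinase curves. I will compare their sizes without assuming that the recoded version is a negative control.

The plate needs two more rows. One will have GFP and the tRNA series without any kinase, and the other will use an unrelated tRNA. I will run the whole layout on three separate days, because equal loading says nothing about equal delivery.

I should also save cells for RNA. Measuring kinase and GFP transcripts against an endogenous reference will let me calculate protein per mRNA.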